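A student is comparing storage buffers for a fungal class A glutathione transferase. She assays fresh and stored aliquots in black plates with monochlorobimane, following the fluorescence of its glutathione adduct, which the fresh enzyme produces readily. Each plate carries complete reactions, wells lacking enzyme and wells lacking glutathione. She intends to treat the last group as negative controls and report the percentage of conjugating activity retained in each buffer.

Question 1. When would it be wrong to treat wells lacking glutathione as negative controls for this kind of enzyme?

Answer. It would be wrong if the enzyme could make the measured product without glutathione. That happens with 4-methylumbelliferyl acetate, which fungal class A transferases can slowly cleave by themselves. Adding glutathione makes some isoforms faster and others undetectable. With that ester, each condition is judged against its own blank, and the glutathione-free reaction is useful for detecting ligand binding.

Question 2. Does that concern affect this student's interpretation?

Answer. It does not, because her substrate is monochlorobimane and her signal comes from its adduct with glutathione. No enzyme can make that adduct when one of its two ingredients is missing. Her negative controls are valid, and the complete reactions measure exactly the activity that she wants to preserve. Any rise in the controls would suggest background, such as labeling of protein thiols or a thiol carried in with a storage buffer.

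Question 3. How should she obtain the percentages?

Answer. She should proceed as planned. First, she dilutes every aliquot to the same protein concentration in a common assay buffer, keeping glutathione, monochlorobimane and temperature constant. Second, she starts replicate reactions and records fluorescence with excitation near 390 nm and emission near 480 nm, at a fixed gain. Third, she fits the initial linear slopes and confirms that the negative controls stay nearly flat. Fourth, she subtracts the slope of an enzyme-free blank containing both substrates and the matching amount of storage buffer, because some adduct forms spontaneously. Fifth, she checks that halving the enzyme roughly halves the corrected rate.

Finally, she calculates retained activity as 100 × (corrected stored rate)/(corrected fresh rate), using an adduct standard to align readings from different days. The best buffer is the one that retains the most activity, allowing for the spread among replicates.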